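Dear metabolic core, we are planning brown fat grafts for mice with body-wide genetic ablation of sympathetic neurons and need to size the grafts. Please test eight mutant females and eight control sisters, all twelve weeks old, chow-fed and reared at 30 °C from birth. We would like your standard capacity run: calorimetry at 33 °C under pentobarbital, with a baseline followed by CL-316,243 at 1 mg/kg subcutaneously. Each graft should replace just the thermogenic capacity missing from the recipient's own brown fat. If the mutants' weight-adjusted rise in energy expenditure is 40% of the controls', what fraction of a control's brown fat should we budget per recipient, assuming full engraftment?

The arithmetic invites us to subtract 40% from 100%, but that treats a shortfall in the whole mouse as a shortfall in its brown fat. Much of the design supports doing so. Anesthesia removes movement, 33 °C minimizes heat loss, and warm rearing keeps the controls from gaining much advantage through cold recruitment. CL-316,243 acts directly on adipocytes, so it needs no nerve terminals, and this dose should largely override differences in receptor sensitivity.

What we are trusting is that the rest of the animal can supply the stimulated tissue equally well in both groups. Brown fat at full output needs a large increase in blood flow, which means raising cardiac output and holding arterial pressure while its vessels dilate. These mutants lack sympathetic nerves to the heart and vessels too, and pentobarbital in a warm chamber adds to the strain. Perfectly capable brown fat could then consume little oxygen because little arrives. Altered fatty acid release from white fat could also limit it.

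Could the controls be equally constrained? Pentobarbital blunts their reflexes, but does not abolish them. Adrenal catecholamines, if spared, might help the mutants, but we cannot assume full compensation. Neither baseline subtraction nor weight adjustment corrects a limit that appears only under load. Lifelong denervation may well have weakened the tissue, yet the same 40% trace could come from badly impaired or nearly normal depots. Measuring respiration outside the animal, with oxygen and fuel supplied, separates these.

We should not budget 60% from this run. Circulatory limitation is a substantial, though unproven, risk, and we are confident calorimetry alone cannot fix the fraction. We will measure maximal UCP1-dependent respiration ex vivo in both groups, scale it to each animal's total brown fat, and budget one minus the mutant-to-control ratio.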